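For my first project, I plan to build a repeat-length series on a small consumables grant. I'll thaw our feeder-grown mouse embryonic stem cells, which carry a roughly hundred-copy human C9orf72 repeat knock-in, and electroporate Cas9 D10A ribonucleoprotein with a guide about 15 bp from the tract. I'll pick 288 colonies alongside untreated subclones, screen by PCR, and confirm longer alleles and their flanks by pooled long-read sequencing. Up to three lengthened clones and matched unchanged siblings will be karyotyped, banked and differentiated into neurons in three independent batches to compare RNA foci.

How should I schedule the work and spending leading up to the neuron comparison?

The expensive part of this project is the neuron work, and its value depends on what the screen recovers. A nick close to a long GGGGCC tract could plausibly produce both expansions and contractions, although I would not count on any particular yield. Picking 288 colonies seems reasonable when only three are needed.

Feeder DNA should cause little confusion with human-specific primers, because the feeders lack the knock-in. Spontaneous length changes will show up in the untreated subclones, sequencing the flanks addresses local rearrangements, and karyotyping catches gross chromosome changes. Matched siblings and three differentiation batches are also sensible, provided the clone remains the unit of comparison. None of this needs expanding.

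The risk I take most seriously is that the screen discards the best clones. PCR becomes less efficient as this GC-rich tract lengthens, so a large expansion may give a blank well, while a mixed colony may show only its shorter allele. Sequencing those amplicons would inherit the same bias. Further drift during culture is possible, but sizing DNA from the passage you bank should keep the labels reasonably accurate.

I would keep your order and release money in stages. Spend roughly the first three weeks recovering the cells and getting the PCR working on parental DNA, then allow another three or four for electroporation, picking and screening, with replica plates frozen. The one change is to keep blank or smeared wells as candidates whenever a flanking amplicon is present, and to size the shortlist from native DNA, using targeted long reads in your pooled run. Allow about a month for that, karyotyping and banking. Order the differentiation reagents and foci probes only once you have confirmed longer clones, and run each beside its sibling in every batch.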